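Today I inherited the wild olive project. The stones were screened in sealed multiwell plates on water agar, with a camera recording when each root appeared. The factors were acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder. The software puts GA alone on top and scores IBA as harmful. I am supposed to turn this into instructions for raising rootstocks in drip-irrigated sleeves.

I will recommend a test in the sleeves, with the full combination included, before we delete any step. However precise the camera is, a sealed well behaves like a closed dish. GA stays beside the stone there, while drip water could carry it off unless scarification has helped it enter. Powder might also encourage mold on wet agar and be harmless in a mix that dries. These explanations are untested, and I do not know that olive will reverse, but the plates cannot rule it out.

I will take doses from the plates and read each combination separately, since averages can hide opposing effects. Then I need six groups of about 70 stones: untreated, acid, GA, IBA, acid with GA, and acid with both hormones.

Acid goes first, timed for olive, because it would degrade the hormones. After neutralizing, washing and drying, I will soak in GA, dry again and add the powder. The sleeves get our ordinary mix and drip schedule. After two months or more, a binomial comparison of live seedlings per stone sown will determine the instructions.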